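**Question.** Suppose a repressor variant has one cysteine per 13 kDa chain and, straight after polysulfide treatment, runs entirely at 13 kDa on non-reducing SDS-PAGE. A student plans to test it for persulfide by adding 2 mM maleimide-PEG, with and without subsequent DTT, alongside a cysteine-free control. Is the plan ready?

**Model answer.** Labeling at other residues is the familiar objection, but the cysteine-free control would expose it.

The assay also relies on a reaction that could create the form being sought. A polysulfide-linked dimer can turn wholly into reversibly PEGylated monomer, probably because its bridge opens during labeling. This requires a covalent dimer to exist beforehand. Here the treated protein already migrates as a single chain before any label is added, and its lone cysteine excludes an internal bridge.

The plan can proceed as written, using unboiled samples on a non-reducing gel. PEG on an ordinary thiol stays attached in DTT, so a shift that DTT reverses should be read as supporting a persulfide or longer sulfur chain on the monomer.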